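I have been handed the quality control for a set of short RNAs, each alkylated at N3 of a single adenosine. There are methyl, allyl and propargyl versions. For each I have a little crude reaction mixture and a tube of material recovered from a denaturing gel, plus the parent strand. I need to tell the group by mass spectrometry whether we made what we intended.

My first instinct is to add the alkyl mass to the parent, but that would make me reject good propargyl RNA. An N3 substituent lets water open the ring at C2. I can't stop my arithmetic at that +56 Da formamide either, because it deformylates during gel purification. So I should expect +38.02 Da in the crude tube and +28.03 Da in the purified one.

Can I treat the others alike? They convert only partly, so each needs three targets. For intact, hydrated and deformylated forms, I'll list +14.02, +32.03 and +4.03 for methyl, and +40.03, +58.04 and +30.05 for allyl.

I'll run parent, crude and purified samples together. The propargyl aminoimidazole keeps its alkyne, so a copper-catalysed click with biotin azide should shift its band on a gel. If doubt remains, I'll digest it and extract m/z 296.13, 324.13 and 306.12 in positive mode, expecting the first. I could easily miss it at 260 nm.

The purification step responsible isn't known, so if our workup changes, I'll search for all three forms again.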